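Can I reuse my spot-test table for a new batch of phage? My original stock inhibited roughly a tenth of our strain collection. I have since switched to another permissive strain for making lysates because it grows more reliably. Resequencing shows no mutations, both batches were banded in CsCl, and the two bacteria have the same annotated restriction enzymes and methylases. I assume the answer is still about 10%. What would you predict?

I would predict a wide interval and redo the table. Host range belongs partly to whichever strain last made the phage. Switching can narrow it, leave it alone or expand it severalfold, and something near 70% is possible.

You have checked for mutations, soluble carryover and differences in gene lists. None of that tells you how the packaged DNA is modified, which can determine whether it survives restriction.

If other phages have been grown on both strains, use their shifts to guide your forecast, because one host may tend to give broader stocks. Then spot your batches together at matched titre, three times, noting turbid zones separately from clear ones. Calculate Dice similarity as 2c/(a+b), where a and b are the batches' positive counts and c is the overlap.

If they disagree, passage each through the other host. A pattern that tracks the most recent host indicates a reversible, non-genetic effect. Calling it methylation takes analysis of native DNA, and calling the extra zones productive infections takes plaques from dilutions. Spots alone establish neither.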